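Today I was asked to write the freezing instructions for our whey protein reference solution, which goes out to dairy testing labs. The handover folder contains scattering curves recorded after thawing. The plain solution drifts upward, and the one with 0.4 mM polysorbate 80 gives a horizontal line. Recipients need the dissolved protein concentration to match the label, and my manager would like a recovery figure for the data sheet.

I can't get a recovery figure from that horizontal line. The instrument only saw what happened after thawing, and it responds mostly to the largest particles. Fully dissolved protein would give a constant signal, but so would a mass of aggregates that had stopped growing.

The dose doesn't settle it either. This much polysorbate reduces freezing losses for some proteins, so it deserves a test, but I can't assume it works for ours.

I'll freeze the solution with no additive and with 0.2, 0.4 and 0.8 mM polysorbate. Alongside those, I'll run sucrose and sorbitol from well under 1 mM to a few hundred millimolar. After thawing, I'll spin everything identically, in the ultracentrifuge if possible, and measure blank-corrected supernatant absorbance, A. With never-frozen solution as A₀, the precipitated fraction is 1 − A/A₀.

The instructions will specify a condition where that fraction is zero, even if another looks better by scattering. The data sheet will call A/A₀ soluble recovery and state the spin conditions. Any claim about native structure needs a separate check.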